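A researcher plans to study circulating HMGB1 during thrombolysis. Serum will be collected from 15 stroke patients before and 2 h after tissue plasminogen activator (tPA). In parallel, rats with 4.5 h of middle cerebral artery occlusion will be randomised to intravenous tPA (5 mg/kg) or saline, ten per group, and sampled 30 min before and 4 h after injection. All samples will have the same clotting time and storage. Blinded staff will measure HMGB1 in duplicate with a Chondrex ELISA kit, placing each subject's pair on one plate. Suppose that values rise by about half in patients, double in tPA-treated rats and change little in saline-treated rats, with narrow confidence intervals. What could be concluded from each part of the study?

Let's start with what else is in the tube. HMGB1 circulates at roughly nanograms per millilitre, against tens of milligrams per millilitre of total protein, so could the antibody be seeing something else? A constant background would shrink the fold change. To create a doubling, a cross-reacting protein would have to rise after tPA, satisfy both antibodies of a sandwich assay and contribute as much signal as the entire baseline. Fibrinolysis does generate protein fragments, but we have no particular reason to expect them to do that. This is an unlikely explanation.

Next we ask whether leftover tPA could act during clotting, releasing HMGB1 from trapped cells. In a rat, 5 mg/kg in roughly 40 mL/kg of plasma gives at most about 100 µg/mL. The initial half-life is a few minutes, so even allowing for a slower tail, very little active drug remains at 4 h. Patients are sampled about an hour after a standard infusion ends, when levels should be down to a few percent of peak or less. A small contribution is possible there, but it is a poor explanation for the rats. Matched clotting times also keep ordinary platelet release comparable.

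Then we set the drug's timescale beside the stroke's. Injured brain releases HMGB1 over hours, so a 50% rise in patients could plausibly occur without treatment, and we have no untreated patients to tell us. In rats, the saline group experiences the same elapsed time and procedures and barely changes.

We can therefore conclude that tPA roughly doubles serum HMGB1 in this rat stroke model, based on the difference in change between randomised groups. In patients, HMGB1 rises by about half after thrombolysis, which agrees with the rats but does not itself show that tPA caused it. Neither part identifies the source of the HMGB1 or shows that it causes harm.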